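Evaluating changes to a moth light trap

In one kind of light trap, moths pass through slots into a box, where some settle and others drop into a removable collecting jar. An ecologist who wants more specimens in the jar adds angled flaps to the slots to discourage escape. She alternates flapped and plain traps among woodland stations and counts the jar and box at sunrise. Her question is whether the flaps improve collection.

A natural summary is the jar's fraction of the catch, J/(J+B), where J and B are the jar and box counts. Yet this fraction grows whenever B shrinks proportionally more than J. Flaps that turn away incoming moths could therefore improve it by around 20 percentage points while delivering no more specimens, or even fewer. The counts must be understood before any account of moth behaviour is given.

Begin by listing J, B and their sum per trap-night for both designs, separating the main moth groups. For each quantity, estimate the flapped-to-plain ratio and its confidence interval in a count model that includes station, trap unit and night. The ratio for J carries the decision, because it measures the change in specimens collected.

Next, trace the source of the change using the pooled means:

Odds ratio of the jar fraction = (flapped J / plain J) ÷ (flapped B / plain B).

Only then choose an interpretation. Where J increases and the sum is maintained or increased, the flaps may well be guiding would-be escapees into the jar. Where B decreases and J is steady or lower, the finding is that fewer moths were in the box, with no gain in collection shown. A reduced sum, despite harder escape, points towards impeded entry. That remains a hypothesis unless entry is observed, and it does not apply when a known number of moths is placed inside.

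Percentages expressed against a reference trap need the same scrutiny if the reference also receives flaps. Expected performance should come from the design that will actually be deployed, with a note that escaped moths are missing from the totals.

The arithmetic is general, but the behavioural evidence comes from mosquito huts and is both imprecise and mixed across laboratories. Readers should run this comparison on their own equipment and see whether the intervals exclude a worthwhile gain.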